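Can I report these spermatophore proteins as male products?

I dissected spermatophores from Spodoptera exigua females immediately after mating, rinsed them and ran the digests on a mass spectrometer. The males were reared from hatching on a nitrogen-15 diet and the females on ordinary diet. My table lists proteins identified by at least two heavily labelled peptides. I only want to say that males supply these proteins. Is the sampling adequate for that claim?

Only your males carry nitrogen-15, so the heavy peptides already identify their source. Without a label, female proteins picked up during spermatophore formation could pass for his. You would then separate the pair at five minutes and let him complete the spermatophore externally. That also helps when asking whose enzymes process a protein, since cleavage without her suggests male proteases.

For your claim, ordinary dissection is fine. Female proteins will be light in samples taken straight after mating, and your filter excludes them. Apply your usual identification error controls and report the list.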